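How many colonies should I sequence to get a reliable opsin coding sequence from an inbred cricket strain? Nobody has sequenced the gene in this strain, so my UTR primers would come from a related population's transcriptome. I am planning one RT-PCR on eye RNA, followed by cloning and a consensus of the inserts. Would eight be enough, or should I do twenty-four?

**Best answer:** Buy a second forward primer before adding colonies, which cannot correct a skewed PCR. At PEP1 in the inbred plant Arabis alpina Dor, duplicated first exons let that primer decide the majority clone. Whether crickets do this is unknown, but the check costs little.

Try a site immediately before the start codon, in a separate tube with unchanged cDNA and reverse primer. Sanger-sequence both products directly, reading back from a shared exon across the first codons. Clean, matching traces let you accept the sequence provisionally. With differences or double peaks, clone and count each product separately, then find each form's source in your strain's genomic DNA.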